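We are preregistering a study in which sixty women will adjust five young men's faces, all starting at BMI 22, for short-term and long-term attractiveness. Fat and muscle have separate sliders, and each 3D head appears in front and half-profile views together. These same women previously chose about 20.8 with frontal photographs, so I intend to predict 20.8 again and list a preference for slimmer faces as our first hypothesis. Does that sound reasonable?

I would predict about 22.2, which is your 20.8 plus 1.4 for moving to two-view 3D. That means essentially no slimming. Keeping the same women offers little protection, because the optimum depends far more on presentation than on who rates or whose faces built the transform. Comparable 3D data from other women would be a better anchor.

Make the format difference your first hypothesis. Include matched photographs, randomize block order, and average each woman's 3D-minus-photograph difference. Register a separate test against 22 for each format, since a combined mean could suggest slimming that only the photographs produce.

Analyze relationship context within format and test their interaction. Expect perhaps half a unit more muscle for short-term partners, with little change in fat.

Because 22.2 is near your slider's center, random responding would mimic the prediction. Shift the range on some trials and check that choices stay near the same BMI.

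Describe the offset as tentative. Its cause is unknown, and its support is limited to a few young white male faces.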